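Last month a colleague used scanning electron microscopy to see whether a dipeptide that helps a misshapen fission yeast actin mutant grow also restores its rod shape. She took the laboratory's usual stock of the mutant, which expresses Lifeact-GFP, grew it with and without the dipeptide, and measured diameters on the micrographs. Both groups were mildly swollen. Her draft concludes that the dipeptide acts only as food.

The conclusion is premature. Although electron microscopy makes no use of fluorescence, the cells built their walls while expressing Lifeact, which can partly correct an actin mutant's shape. The mild swelling could be what remains after that correction, leaving little for the dipeptide to improve. Such masking has been seen in only one mutant, so it needs checking here.

She should prepare wild type and mutant, each with and without reporter and dipeptide, and confirm the growth benefit in those cultures. Greater swelling in untreated, untagged mutants would reveal suppression. For each biological replicate, she should calculate rescue as untreated minus treated diameter, then estimate masking as untagged minus tagged rescue, with a confidence interval. If baseline or response shifts, the untagged measurements should stand.

The claim about food needs its own test. She should delete the degrading peptidase, measure growth across twofold dilutions, and reimage with untreated double mutants as controls. Needing more dipeptide supports nutrition, stronger rescue suggests the intact molecule, and no change leaves the question open.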